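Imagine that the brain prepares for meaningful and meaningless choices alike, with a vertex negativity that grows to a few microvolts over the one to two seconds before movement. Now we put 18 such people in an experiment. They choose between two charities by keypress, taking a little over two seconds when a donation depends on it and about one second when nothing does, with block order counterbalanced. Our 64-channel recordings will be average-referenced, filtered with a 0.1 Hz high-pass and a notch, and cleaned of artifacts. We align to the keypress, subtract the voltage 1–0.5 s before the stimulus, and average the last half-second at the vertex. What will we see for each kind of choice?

We would expect a negativity of similar size before both kinds of choice. The preparation is the same, and aligning to the keypress puts its strongest part in our measurement window however long the decision took.

We might wonder whether the high-pass filter could remove so slow a signal, especially in the longer donation trials. A 0.1 Hz cutoff corresponds to a time constant of about 1.6 seconds for a simple filter, so some loss is realistic. As a rough estimate, a ramp lasting one to two seconds might lose up to a third or so of its amplitude, depending on the filter's design. Most of it would survive. To erase the potential in only one condition, the filter would need a much slower waveform in that condition, perhaps one building over ten seconds or more. Here the negativity develops over the same one to two seconds in both. Taking longer to decide does not stretch it, so the filter trims both potentials alike.

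The different response times do move our baseline. It falls about 2 to 1.5 seconds before the keypress when nothing is at stake, and a little over 3 to 2.5 seconds before it when a donation is involved. Both intervals precede nearly all of the buildup, so subtraction removes little of the potential. Any slight spread of the waveform into the baseline by the filter should leave a difference much smaller than the negativity itself.

Our original expectation therefore holds. We should see a clear negative ramp at the vertex before both meaningful and meaningless choices, averaging a couple of microvolts or so in the last half-second. Both will be somewhat smaller than the unfiltered signal, and they will be similar to each other within the noise expected from 18 participants.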